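Activity in refrigerated urokinase precursor is easily credited to the precursor itself. That can be wrong: during storage, a little becomes the active clot-dissolving enzyme, probably cut by urokinase, and swamps the signal.

Likewise, scarce apolipoprotein F on the cholesterol carrier LDL in archived plasma need not reflect the donor. The protein detaches over months, even at −80 °C, so its binding is underestimated. The mechanisms differ, but both readings mistake storage history for biology.

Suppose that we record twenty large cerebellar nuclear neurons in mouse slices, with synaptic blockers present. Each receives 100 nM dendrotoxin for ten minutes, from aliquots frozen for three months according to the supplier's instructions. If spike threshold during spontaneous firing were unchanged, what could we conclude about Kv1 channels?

Again, stored material is standing in for fresh.

| Material | Wait | Tempting conclusion |
|---|---|---|
| Precursor | Refrigerated weeks | It is intrinsically active |
| Plasma | Frozen months | Little protein was bound |
| Toxin | Frozen months | Kv1 contributes nothing |

Weakened toxin would understate the channels' role in all twenty cells, so the result would be inconclusive. Limited evidence suggests that correctly frozen dendrotoxin can fade within weeks, for unknown reasons.

Beyond about four weeks, a null requires fresh toxin or a positive control, such as increased spontaneous inhibitory currents in Purkinje cells through the same perfusion system. Also match interspike voltage with steady current, because depolarisation can conceal a threshold drop of just 1.5 to 4 mV.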